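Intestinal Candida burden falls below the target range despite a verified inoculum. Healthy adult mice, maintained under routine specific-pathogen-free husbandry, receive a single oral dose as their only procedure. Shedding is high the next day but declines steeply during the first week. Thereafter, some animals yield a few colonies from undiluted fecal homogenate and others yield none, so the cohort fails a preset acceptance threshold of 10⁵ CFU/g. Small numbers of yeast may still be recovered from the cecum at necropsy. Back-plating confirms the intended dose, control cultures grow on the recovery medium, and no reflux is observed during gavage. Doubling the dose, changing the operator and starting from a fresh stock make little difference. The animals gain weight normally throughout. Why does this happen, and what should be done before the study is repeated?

This is almost certainly colonization resistance. The intact gut bacteria of adult SPF mice suppress Candida, so early shedding mostly represents inoculum passing through, and a larger dose barely helps.

Before repeating, check that you need 10⁵ CFU/g. Untreated mice may carry C. glabrata at around 10³ CFU/g in the cecum or truly clear it, and this varies between labs.

If you need high burdens, obtain approval for antibiotic conditioning. A standard regimen is penicillin (1,500 U/mL) plus streptomycin (2 mg/mL) in drinking water, starting three to four days before gavage and continuing throughout. Refresh it every two to three days, and monitor drinking and weight.

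Pilot treated and untreated cages, plating on days 1, 3, 7, 14 and 21. Sustained counts above 10⁵ CFU/g only in treated mice confirm the explanation. To distinguish low carriage from clearance, plate concentrated stool and terminal cecal homogenates, reporting the fraction positive and detection limit. Include antibiotic-only controls in the main study.

If antibiotics would undermine the question, reset the threshold from pilot data, provided most untreated mice plateau. Otherwise, try a purified diet or a better-colonizing isolate, such as C. albicans 529L.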